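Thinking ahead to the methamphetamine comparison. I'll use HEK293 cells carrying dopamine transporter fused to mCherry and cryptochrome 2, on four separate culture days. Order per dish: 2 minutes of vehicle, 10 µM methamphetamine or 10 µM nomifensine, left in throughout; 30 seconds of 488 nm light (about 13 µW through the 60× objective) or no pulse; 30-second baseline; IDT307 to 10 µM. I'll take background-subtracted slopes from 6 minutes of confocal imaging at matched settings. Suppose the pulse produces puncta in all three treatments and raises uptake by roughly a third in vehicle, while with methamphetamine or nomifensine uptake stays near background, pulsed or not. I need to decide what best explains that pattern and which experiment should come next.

Let's separate clustering from transport. Puncta form in every treatment, so neither drug prevents clustering. Nomifensine blocks DAT, while methamphetamine competes with IDT307 and weakens the driving force for uptake. Both remain present, so both should suppress uptake however many transporters are available. A one-third increase on almost nothing would be invisible, so we can't infer that methamphetamine reverses the light effect.

Could light alone raise uptake? We deliver only about 0.4 mJ, with negligible heating, whereas a one-third increase would need several degrees. IDT307 is absent during the pulse, so it can't be photoactivated, and subsequent imaging exposes both groups to blue light anyway. Direct photochemistry is therefore unlikely, and nomifensine argues against a nonspecific leak. Imaging may activate Cry2 in unpulsed dishes, but that would tend to shrink our difference.

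The best explanation is that Cry2 activation increases DAT-mediated uptake, and both drugs mask it by inhibiting IDT307 transport. Next we should distinguish more surface transporters from faster transport by each one, using surface biotinylation or an impermeant surface label with and without the pulse, alongside a light-insensitive Cry2 fusion. A surface increase of roughly a third would support recruitment, while unchanged surface levels would point to altered kinetics.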